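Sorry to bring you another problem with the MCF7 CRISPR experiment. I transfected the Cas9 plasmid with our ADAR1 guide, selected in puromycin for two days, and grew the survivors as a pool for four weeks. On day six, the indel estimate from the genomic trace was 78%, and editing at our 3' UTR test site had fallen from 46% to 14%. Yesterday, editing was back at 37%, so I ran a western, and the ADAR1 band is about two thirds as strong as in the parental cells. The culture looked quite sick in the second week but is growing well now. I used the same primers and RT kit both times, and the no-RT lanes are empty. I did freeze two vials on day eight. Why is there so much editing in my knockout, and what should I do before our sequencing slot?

Most likely, cells with working ADAR1 have overgrown your knockouts. A 78% indel score leaves room for unedited and in-frame alleles, and the sick second week fits the loss of ADAR1-deficient cells. Interferon induction of the remaining functional alleles could contribute, especially if the band is mainly p150. With protein and editing both back, I wouldn't suspect the assay.

Sequence the guide site in today's pool and compare it with day six using ICE or TIDE. More wild-type or in-frame alleles would confirm overgrowth. If frameshifts still dominate, suspect exon skipping or a downstream start, and switch to guides in the deaminase domain.

For the slot, I'd repeat the transfection in triplicate alongside a non-targeting guide and harvest around days six to eight, before the cells sicken. Freeze RNA, DNA and protein together, and check your test site before making libraries. Expect some interferon response even then.

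If time is too short, thaw one day-eight vial and harvest within two or three days, alongside similarly thawed controls, accepting that this gives only one biological replicate. Keep the other for cloning, although true nulls may grow poorly. A 72 to 96 hour siRNA knockdown is another quick fallback, and inducible CRISPRi would suit longer experiments because you can expand the cells before removing ADAR1.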